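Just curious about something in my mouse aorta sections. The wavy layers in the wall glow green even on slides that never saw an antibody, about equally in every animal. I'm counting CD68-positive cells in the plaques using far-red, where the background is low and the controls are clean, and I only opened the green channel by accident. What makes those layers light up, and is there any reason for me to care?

That's elastin autofluorescence, and it's completely normal. The wavy layers are the elastic laminae of the media, which look crinkled because the vessel recoils once it's no longer under pressure. Elastin is naturally fluorescent, which is generally attributed to cross-links and other modifications in this very long-lived protein. Aldehyde fixation can add to the glow, but you'd see it in unfixed aorta too.

It's no problem for your CD68 counts. Elastin is brightest under UV and blue excitation and much weaker in far-red, and your clean controls confirm that it isn't interfering. There's no need to quench it or change your protocol.

It can even be useful, so I'd consider taking a green image of each field:

- The innermost wavy line is the internal elastic lamina, which gives you a free boundary between plaque and media when you draw your counting regions.
- The outermost one separates media from adventitia, which helps keep adventitial macrophages out of your plaque counts.
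- Breaks in the laminae under a plaque can reveal medial damage, although folds and sectioning tears can mimic this, so check a neighboring section.

The glow would only become a nuisance if you added a green label or a GFP reporter, especially for something in the media. In that case, put the weaker marker in red or far-red, and image an unstained section at the same settings for comparison.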